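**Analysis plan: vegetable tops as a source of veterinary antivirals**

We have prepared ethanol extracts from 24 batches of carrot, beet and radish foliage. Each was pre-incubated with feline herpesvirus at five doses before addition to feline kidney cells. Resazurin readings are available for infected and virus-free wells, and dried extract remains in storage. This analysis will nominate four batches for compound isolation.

Batches are conventionally ranked by protection, but this can reward pheophorbide A, a widespread chlorophyll derivative. Around 0.1% by mass can account for an apparent hit against an enveloped virus, even without illumination. We will therefore select on protection left unexplained.

1. We will measure the pigment in all batches by HPLC at 650 nm, using an authentic standard. Its presence alone will not disqualify a batch.
2. Because results elsewhere are inconsistent, the analyst must verify its potency under our screening conditions, including lighting. Three independent titrations will densely cover the steep region.
3. We will fit P(c) = c^h / (EC50^h + c^h), with slope h and half-protective concentration EC50. Excess will equal observed fractional protection minus P(dose × pigment mass fraction).
4. Comparisons will use the lowest strongly protective, non-toxic dose, with further dilution if predictions near 100%.
5. Batches exceeding 80% protection will be ranked by excess, provided it is significant given measurement and prediction error. Controls will refine an initial noise estimate of ten percentage points.

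We will repeat the comparison after ethyl acetate and water partitioning, which can concentrate pigment. Excess will set priority without establishing novelty.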